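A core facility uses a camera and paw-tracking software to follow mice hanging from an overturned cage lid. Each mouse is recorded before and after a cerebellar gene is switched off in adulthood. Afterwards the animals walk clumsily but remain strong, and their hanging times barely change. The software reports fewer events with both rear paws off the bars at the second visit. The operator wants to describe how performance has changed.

**Does the decline show improved grip?**

It may well show deterioration. Hanging by the front paws is something capable climbers do, while ataxic mice keep their rear paws planted and can stay up just as long.

**How should the software classify events?**

It should separate rear-paw releases with continued hanging from misses and falls, and tentatively score them positively. Stops exceeding roughly 1 s should count negatively.

**Is that interpretation certain?**

No, support is sparse. Check at each visit whether mice that release more also cross a beam more cleanly.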